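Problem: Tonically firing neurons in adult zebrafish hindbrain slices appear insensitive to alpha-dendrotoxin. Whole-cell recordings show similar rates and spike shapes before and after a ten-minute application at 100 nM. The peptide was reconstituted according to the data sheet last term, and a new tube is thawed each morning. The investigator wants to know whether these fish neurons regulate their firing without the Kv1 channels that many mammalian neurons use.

Claiming a species difference now could mistake a weakened reagent for a property of the fish. Dendrotoxin may lose potency within weeks even when correctly dissolved and frozen. Single-use tubes do not exclude this, and additional cells would share the same bias.

Check the reagent before anything else.

1. Work out the stock's age at each recording and plot the effect against it. A downward trend suggests decay, although a flat line is uninformative if all the tubes were old.
2. Perfuse the same batch through the same rig onto a known responder, such as rodent Purkinje cells, whose spontaneous inhibitory currents should increase. The fish neurons cannot serve because their sensitivity is the open question.
3. If the leftovers work, the earlier recordings gain support. If they fail or cannot be tested, repeat with newly dissolved, verified toxin. Failure today does not reveal when activity disappeared.
4. Schedule the repeat within about four weeks and fix exclusions beforehand. The evidence for that window is thin, so let the positive control decide.

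Next, make the measurement sensitive enough. Mammalian cerebellar nuclear neurons suggest a scale of 1.5 to 4 mV for threshold and 15 to 20 percent for rate, though fish may differ.

5. Block fast synaptic transmission, since the toxin also affects release, and measure spontaneous rate with no current injected.
6. Return the interspike voltage to its control value with steady current, so that sodium channel inactivation does not mask a threshold drop. Average 50 or more peak-aligned spikes per condition and read threshold at 10 V/s.
7. Deliver increasing one-second steps and measure maximum sustained rate over the last 200 ms. Examine individual cells for opposing changes.

Report little contribution from toxin-sensitive channels only if the toxin worked and the confidence intervals exclude meaningful effects. Otherwise, give the measurements and stock age as an inconclusive result.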